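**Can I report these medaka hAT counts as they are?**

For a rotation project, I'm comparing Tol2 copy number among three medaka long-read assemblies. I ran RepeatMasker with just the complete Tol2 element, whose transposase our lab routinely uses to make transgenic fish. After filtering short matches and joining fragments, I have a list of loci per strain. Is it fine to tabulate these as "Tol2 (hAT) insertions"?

Yes, go ahead. Superfamily counts become misleading when a library sequence carries a name that no transposase evidence backs, because all its hits inherit that name. Such families need their catalytic domain examined before anyone counts them. Your only query is Tol2, an established hAT element with a working transposase, so its identity is already settled.

Count the joined loci using the same filters in all three strains, distinguish full-length from truncated copies, and give the query accession and thresholds in your methods. Your proposed heading is accurate.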